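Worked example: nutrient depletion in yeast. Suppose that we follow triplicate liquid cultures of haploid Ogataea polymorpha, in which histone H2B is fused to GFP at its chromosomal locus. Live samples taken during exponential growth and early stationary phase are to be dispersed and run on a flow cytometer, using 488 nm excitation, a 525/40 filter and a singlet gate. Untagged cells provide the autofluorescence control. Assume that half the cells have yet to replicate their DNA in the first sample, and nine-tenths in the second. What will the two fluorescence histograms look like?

Let's follow the histone from synthesis to detector. H2B is made mainly during S phase and packed onto new DNA, and cells keep little free histone. With the tag at the native locus, a replicated cell should therefore contain about twice as much H2B-GFP as an unreplicated one, and division halves it again.

Next, the GFP has to mature. Newly made molecules stay dark for perhaps tens of minutes, so some recently replicated cells will fall between the peaks. To erase the pattern, that lag would need to occupy most of the interval between replication and division. With a usual fast-maturing GFP, we should instead get broader peaks and a somewhat underfilled upper one.

Could we lose signal as nutrients run out? Chromatin-bound histone is long-lived, and live cells in early stationary phase should keep their nuclei at a pH where GFP still fluoresces. Modest dimming, more complete maturation or changing autofluorescence could shift the peaks, but would hardly conceal a twofold difference in such an abundant protein. Our untagged cells show the background contribution.

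Finally, two attached cells could count as one bright event, but dispersal and singlet gating should keep that contribution small.

We therefore expect the exponential sample to show two peaks of broadly similar area, the second at roughly twice the background-corrected fluorescence of the first, with a bridge between them. Early stationary phase should show one dominant lower peak holding about nine-tenths of the cells, with a small peak or shoulder at twice its intensity.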